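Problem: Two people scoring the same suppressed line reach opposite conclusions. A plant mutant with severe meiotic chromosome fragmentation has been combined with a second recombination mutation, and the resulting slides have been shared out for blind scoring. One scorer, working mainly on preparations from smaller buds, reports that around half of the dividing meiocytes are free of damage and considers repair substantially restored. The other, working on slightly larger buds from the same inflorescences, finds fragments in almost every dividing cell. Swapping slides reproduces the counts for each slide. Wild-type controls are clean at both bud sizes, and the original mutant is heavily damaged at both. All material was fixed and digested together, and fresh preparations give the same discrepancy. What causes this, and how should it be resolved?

The scorers are most likely seeing different divisions. Smaller buds contain mainly meiosis I, when broken chromatids can look whole, probably because sister cohesion holds the pieces together. Larger buds contain more meiosis II, when the remaining cohesion is released and hidden fragments separate. Both counts can be right, but repair is probably still defective.

1. Rescore blind by meiotic stage, separating metaphase and anaphase of each division, with about 50 cells per stage and genotype from several plants. Include both single mutants, and count fragments per cell to detect partial repair.
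2. Compare matching stages across bud sizes. Agreement confirms a staging effect, while a remaining difference suggests bud age or position matters.
3. Use centromere FISH to distinguish acentric fragments from missegregated whole chromatids.

Report each stage separately, and judge rescue on anaphase II and tetrads, since an intact-looking first division doesn't establish repair. With full rescue, fragmentation and seed set should both approach those of the second mutant alone.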